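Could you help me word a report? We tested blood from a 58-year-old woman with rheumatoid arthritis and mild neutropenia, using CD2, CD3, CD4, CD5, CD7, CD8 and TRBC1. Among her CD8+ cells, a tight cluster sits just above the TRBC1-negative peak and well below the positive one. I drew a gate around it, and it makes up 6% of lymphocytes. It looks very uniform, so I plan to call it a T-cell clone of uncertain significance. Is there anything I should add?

Please hold that diagnosis. TRBC1 staining alone commonly creates dim subsets, even in benign blood, and yours looks uniform partly because you gated on that intensity. For now, write: "A TRBC1-dim subset comprises 6% of lymphocytes. It may be artefactual and is indeterminate for clonality."

Then restain with TRBC1 and TRBC2 together. Exclude γδ cells, gate at least 200 events using the other markers, and confirm that background T cells split cleanly. A TRBC2-to-TRBC1 ratio below 0.18 or above 5.7 demonstrates restriction. Only with demonstrated restriction should you consider your proposed label.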